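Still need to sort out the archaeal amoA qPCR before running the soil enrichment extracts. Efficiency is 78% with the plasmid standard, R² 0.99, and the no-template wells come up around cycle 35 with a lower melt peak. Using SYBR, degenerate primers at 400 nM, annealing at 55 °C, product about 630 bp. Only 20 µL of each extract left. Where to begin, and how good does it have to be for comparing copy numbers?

Begin with the standard and cycling conditions, using no extract. The late, low-melting blank signal is almost certainly primer dimer, and 78% is unsurprising for a long product with degenerate primers. I'd work in this order:

- Linearize and requantify the plasmid, then make fresh dilutions in low-bind tubes with carrier, since supercoiling and adsorption distort standards.
- Extend for 60 seconds at 72 °C, because fast protocols shortchange 630 bp.
- Try annealing at 53 to 59 °C with 200, 400 and 600 nM primers, choosing the earliest Cq with a clean melt.
- If dimers persist, read fluorescence above their melt but below the product's, often around 78 to 80 °C.

Aim for 90 to 110%, but a reproducible 80% or so is adequate for comparisons if R² is at least 0.98, samples amplify like the standards, and they fall within the curve, at least five cycles before the blanks. Be cautious about differences under twofold. If efficiency stays low and erratic, change master mix, then try a published assay with a shorter product.

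To conserve extract, pool 1 µL of each and test fivefold, tenfold and twentyfold dilutions for inhibition, adding 0.4 mg/mL BSA to all reactions if needed. If tenfold works, 2 µL of each extract covers three triplicate runs at 2 µL per well.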